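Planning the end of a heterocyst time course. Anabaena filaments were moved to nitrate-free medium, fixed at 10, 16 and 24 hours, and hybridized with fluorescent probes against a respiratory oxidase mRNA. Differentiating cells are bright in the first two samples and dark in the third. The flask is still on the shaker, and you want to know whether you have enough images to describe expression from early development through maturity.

Keep the flask and sample again near 48 hours. Heterocysts can label reliably until about 20 hours, go blank around 24, and label again when older. The new envelope probably resists permeabilization and later becomes leakier, so stopping now could make poor access look like shutdown.

Fix in formaldehyde, then use 70% ethanol for one hour at room temperature, 3–5 hours at 4°C, and another hour at room temperature. Add intermediate harvests, since the onset of recovery is unknown.

Do not assume that late positives are new proheterocysts. Both stages have reduced pigment fluorescence, but mature cells also have thick envelopes in brightfield. Report the fraction labeled by stage and time, judged against unprobed heterocysts of the same stage.

Before calling any blank a fall in expression, check access with a ribosomal RNA probe and measure the transcript independently, for example by RT-qPCR.

These timings rest on one strain and protocol, so map your own. Cells that regain signal may be an aging subset of the mature population.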